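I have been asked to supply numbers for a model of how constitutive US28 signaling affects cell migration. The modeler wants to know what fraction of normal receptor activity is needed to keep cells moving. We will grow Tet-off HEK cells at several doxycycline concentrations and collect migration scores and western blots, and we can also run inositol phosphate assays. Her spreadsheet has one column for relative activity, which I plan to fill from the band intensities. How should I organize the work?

That column has to come from measured signaling. US28 inositol phosphate output falls far less than its protein does. I should expect about half the raw signal after losing over 90% of the protein, and a fifth to a quarter after losing over 99%. Scaling to the bands could understate activity about fivefold or more, and the model would then claim that migration needs hardly any signaling when the cells still had plenty.

Those figures are rough and rest on one clone, so I need my own calibration.

First, I will titrate doxycycline over 1–1000 pg/ml, alongside untreated cells and matched US28-null cells given the same treatments. The top dose cannot stand in for zero, because fully repressed cells may still signal.

Second, I will label with tritiated myo-inositol, allow three hours of accumulation in 20 mM lithium chloride, and calculate F, the inositol phosphate counts divided by total incorporated label.

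Third, I will confirm that full-expression cells exceed the null. For each dose, relative activity is then (F at that dose − F of its matched null)/(F at full expression − F of its matched null).

Fourth, I will blot parallel wells at several exposures and plot corrected signal against protein. Doses with no visible band will keep their measured activity and will not be entered as zero.

Finally, I will score migration under the same conditions, including the null. The mismatch is established for inositol phosphates, and I can't assume that migration follows the same curve. I will check that full-expression cells migrate differently from the null before we fit any threshold.

If the most repressed cells match the null in signaling, they can count as off for that readout. If they sit well above it, they enter the model as active. I will send the modeler measured activities, with the null cells as her zero point.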